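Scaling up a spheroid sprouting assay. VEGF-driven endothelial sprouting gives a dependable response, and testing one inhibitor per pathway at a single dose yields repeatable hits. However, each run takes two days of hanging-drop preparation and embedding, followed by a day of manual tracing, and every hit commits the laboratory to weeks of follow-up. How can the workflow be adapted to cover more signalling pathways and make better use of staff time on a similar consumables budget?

I'd move to batch spheroid production and automated measurement, then spend part of the saving on testing each pathway with two structurally unrelated inhibitors. Follow-up is your largest cost, and a repeatable single-dose hit can still be off-target or toxic.

- Automate tracing first, since this needs few consumables. Stain with about 2 µM calcein AM for 30 minutes, take short z-stacks, and use Fiji's Sprout Morphology plugin or CellProfiler. Check total sprout length against 30 to 50 manually traced spheroids, including inhibited ones.
- Replace hanging drops with agarose microwells cast from reusable moulds, seeding 400 to 500 cells per spheroid overnight. Non-adherent round-bottom plates with about 0.25% methylcellulose are better if uniform size matters more than plastic costs.
- Embed in 96-well plates, using roughly 50 µL of 1.5 to 2 mg/mL collagen and five to ten spheroids per well. Keep the mix cold and pre-gel a thin base layer so spheroids can't settle onto plastic.
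- Test each compound near its cellular IC90 and threefold to fivefold lower, in duplicate wells. Twelve pathways take 96 wells, fitting the inner wells of two plates with 12 controls each. Include no VEGF, VEGF plus vehicle, and VEGF plus 100 nM axitinib.
- Add a dead-cell stain at 24 hours to flag toxicity. Average spheroids within each well, and repeat hits with another cell batch.

Before committing weeks to a hit, require agreement between both inhibitors, a six-point dose response that tracks target inhibition, and preserved viability. Also compare the compounds' known off-targets at your doses, since hits in different pathways can reflect one shared off-target even when each drug inhibits its intended kinase. If they overlap on a target that is functional in your cells, block it directly and see whether sprouting falls. Make knockdown the first follow-up experiment, and put existing hits through the same checks.

Run the old and new formats side by side once to confirm that the VEGF response survives, then stagger batches so one forms while another sprouts. If compound costs are limiting, screen one selective inhibitor per pathway and buy the second only for hits. If miniaturisation proves unreliable, keep your current gels, since automated analysis alone should recover most of a day per run.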